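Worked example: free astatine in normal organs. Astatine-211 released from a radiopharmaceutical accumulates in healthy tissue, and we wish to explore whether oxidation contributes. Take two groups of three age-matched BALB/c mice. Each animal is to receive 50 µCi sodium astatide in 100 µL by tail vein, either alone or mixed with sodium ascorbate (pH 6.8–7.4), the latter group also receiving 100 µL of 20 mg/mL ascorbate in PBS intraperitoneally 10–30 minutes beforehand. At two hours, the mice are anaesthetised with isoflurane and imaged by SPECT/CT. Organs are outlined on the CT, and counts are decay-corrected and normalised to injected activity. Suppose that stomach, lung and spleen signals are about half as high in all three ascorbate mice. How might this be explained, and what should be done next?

I recognise this design from radioiodide imaging, which relies on the tracer remaining a stable anion. Astatide is much more readily oxidised, forming species that bind tissue, and its lung and spleen retention is unlike iodide's. Here that difference is the very thing being tested, so a reductant is a sensible probe.

Could ascorbate halve the signals nonspecifically? The pretreatment is 2 mg, roughly 10 µmol, in a small buffered volume, which should scarcely change circulation or acid-base balance. Ascorbate isn't a recognised competitor at the sodium-iodide symporter, and it cannot appreciably attenuate the X-rays being imaged. Both groups receive isoflurane. A twofold artefact therefore seems unlikely.

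I do wonder where it acts, since it is present in both syringe and mouse. Either route would still implicate oxidation, so this limits only the mechanistic detail.

My reading is that ascorbate keeps astatine reduced, lowering retention of oxidised species in these organs. Next I'd confirm this by gamma counting excised organs at several times, including thyroid, blood and urine to find where the activity went. I'd compare formulation-only with pretreatment-only dosing, check injectate speciation by radio-chromatography, and then test whether ascorbate protects normal organs with an actual astatinated drug while preserving tumour uptake.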